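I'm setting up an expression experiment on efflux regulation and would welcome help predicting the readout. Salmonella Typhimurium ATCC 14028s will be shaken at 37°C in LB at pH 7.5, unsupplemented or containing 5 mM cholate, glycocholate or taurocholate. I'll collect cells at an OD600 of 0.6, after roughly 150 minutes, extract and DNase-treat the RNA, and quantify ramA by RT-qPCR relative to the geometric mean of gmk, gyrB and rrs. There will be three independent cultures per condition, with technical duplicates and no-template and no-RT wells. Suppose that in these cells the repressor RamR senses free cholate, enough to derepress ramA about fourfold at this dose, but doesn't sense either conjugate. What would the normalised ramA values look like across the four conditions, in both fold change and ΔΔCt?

I start from the supposed mechanism: cholate relieves RamR repression, while the conjugates leave it intact. The question is whether anything in the culture or handling would blur that distinction.

Could the conjugates supply free cholate? Their amide bonds are stable at pH 7.5 and 37°C over 150 minutes, and Salmonella Typhimurium is not a recognised bile salt deconjugator in the way that many gut anaerobes and lactobacilli are. Reagent impurity is another source, but 1–2% free cholate would contribute only 50–100 µM. Assuming a roughly proportional response, that would raise ramA by about 3–6%. Substantial induction would require a much more sensitive response or a crude bile preparation, so I don't expect it with purified salts.

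Could the bile salts act as detergents and alter growth or the reference transcripts? Salmonella tolerates far higher concentrations, and 5 mM is below or around the onset of micelle formation for these salts. Cholate also remains ionised and soluble at this pH. Harvesting at the same OD limits growth-phase differences, and the salts are largely discarded with the medium before RNA purification. To erase the induction, the geometric mean of all three references would have to rise fourfold, while a twofold shift in just one would change the result by only about 1.26-fold. I see no reason to expect distortion large enough to change the pattern.

Taking unsupplemented LB as the calibrator, I therefore expect fold changes of 1 for LB, about 4 for cholate, about 1 for glycocholate and about 1 for taurocholate. With amplification efficiencies near 100%, the corresponding ΔΔCt values are 0, about −2, about 0 and about 0, where ΔΔCt is the treated ΔCt minus the LB ΔCt. The conjugate values should scatter within a few tenths of a cycle of zero, with cholate clearly separated.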